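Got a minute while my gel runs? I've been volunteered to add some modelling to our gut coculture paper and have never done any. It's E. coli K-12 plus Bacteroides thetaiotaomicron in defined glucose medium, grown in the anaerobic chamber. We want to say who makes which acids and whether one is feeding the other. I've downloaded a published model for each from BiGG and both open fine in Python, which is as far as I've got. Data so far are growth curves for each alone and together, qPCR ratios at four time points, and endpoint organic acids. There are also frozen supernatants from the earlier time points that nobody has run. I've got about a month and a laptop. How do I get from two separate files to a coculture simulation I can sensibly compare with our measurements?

I'd use dynamic flux balance analysis, which keeps the models separate but lets them share a medium, giving time courses like your measurements. COMETS does this through cometspy, or you can write a short COBRApy loop that solves each model and updates biomass and concentrations every 0.1 hours.

Spend week one getting each model growing alone on your recipe with oxygen uptake at zero. Check that exchange IDs match, and include any hemin, cysteine, B12 and bicarbonate. Expect mainly acetate, formate and ethanol from E. coli, and acetate, succinate and some propionate from B. theta, depending on B12.

Run those frozen supernatants now for glucose and acids, since endpoints can hide something made and then consumed. In week two, fit uptake rates to the monocultures, starting glucose near 18 mmol/gDW/h for E. coli and 10 for B. theta, and converting OD to dry weight. E. coli's aerobically fitted ATP maintenance can underpredict anaerobic growth, so try the ATPM lower bound near 20 mmol/gDW/h and the biomass reaction's growth-associated maintenance near zero. These values may not hold everywhere, especially at low uptake, so vary both and check against your monoculture yield and acids. Use flux variability analysis to see whether the predicted acids are uniquely determined.

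In week three, simulate the coculture from your actual inoculum without refitting. Compare acids, total biomass and qPCR ratios, correcting for cell mass and, if you used 16S, copy number. Then block uptake of each candidate shared metabolite. If glucose competition alone fits equally well, you have no evidence of feeding.

Keep week four for testing any predicted feeding by growing each species in the other's filtered spent medium, with glucose and pH restored.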